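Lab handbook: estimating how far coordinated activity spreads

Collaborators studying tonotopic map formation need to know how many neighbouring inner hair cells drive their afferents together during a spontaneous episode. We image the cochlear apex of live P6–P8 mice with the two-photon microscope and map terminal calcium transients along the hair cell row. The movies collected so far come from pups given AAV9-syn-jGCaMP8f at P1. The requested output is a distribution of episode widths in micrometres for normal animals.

1. **Collect the width data in Snap25-GCaMP6s pups, or NeuroD1-Cre pups with Cre-dependent GCaMP6f.** Detected events can be some ten times scarcer after neonatal injection of our virus, seemingly because low expression leaves small signals buried in noise. Each missed response can trim an episode or split it in two. Neither a newer sensor nor normalising to labelled terminals fills those holes.

2. **Spare the duct's membranes when opening the apical bone.** Damage makes supporting-cell waves spread further and last longer, distorting the synchrony we want to measure.

3. **Acquire five minutes or more on both sides of the row.** Pillar endings are more active than modiolar endings, so one side alone is unrepresentative.

4. **Replace frames lost to breathing, align lateral drift and interpolate across the gaps.** Deleting frames would shift event times.

5. **Top-hat filter the mean image and apply Voronoi-Otsu labelling.** Allocate each terminal to its nearest hair cell, consulting trace correlation when unsure, because misallocation moves an episode's edges.

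6. **Detect peaks in (F − F0)/F0, where F0 is the baseline.** Demand a height over twice the trace's standard deviation and a half-maximum duration over 200 ms to exclude brief noise.

7. **Calculate rates before widths.** Divide counts by recording time, first per terminal and then per hair cell after merging its terminals' peaks within one second. Roughly four terminals per cell per plane and one or two merged events each minute are normal. A severalfold lower rate suggests missed responses.

8. **Chart rate against baseline brightness and noise.** Quiet stretches that are also dim are suspect. This check matters because the viral deficit is sparsely documented and its cause is inferred. Other vectors may work, but need a transgenic comparison.

9. **Measure the span of neighbouring hair cells whose terminals respond together.** Send the widths with your coincidence criterion, recording length and active fraction of visible terminals, since even transgenics may miss faint responses at the margins.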